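When a selectable gene transfers only rarely from a donor carrying several plasmids, the products you recover can depend on the recipient. The same donor yields mostly apparent plasmid fusions in one strain, mostly a conjugative helper plasmid that has picked up the gene in another, and mostly the gene's original replicon without that helper in a third. Using a single recipient can therefore make one route look like the only one.

This holds for plate matings of one Salmonella donor carrying the gene on an IncA/C plasmid alongside an IncX1 helper. Results differ between labs, so check your own system. Whether it extends to other plasmid families, liquid matings or efficient transfer isn't established.

The cause is unknown. Recipients may differ in which products they admit or maintain. Early rearrangements in a donor culture, or sibling colonies, could also mimic a preference, though they are unlikely to explain it all. Species and recA status don't predict the outcome. Even the recA⁻ E. coli strains DH5α and HB101 differ, although that contrast rests on limited sampling.

The rarity is better understood. In this system the gene depends on the helper's transfer machinery, and usually moves efficiently once joined to that plasmid.

1. Split each independent donor culture among several recipients. Four matings per recipient is a workable number.

2. Type colonies from across the matings by plasmid size and by PCR for the gene and replicons, recording recipient and culture.

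3. Transform representative products into a plasmid-free laboratory host, and compare their restriction patterns with each original plasmid's. Re-mate into both a common recipient and the original one, because a product sometimes enters only one efficiently. Expect most products joined to the helper to transfer far more frequently than at first, often by about a millionfold.

4. Don't take a lone replicon as proof of self-transfer. In that same host, test the original plasmid alone, with the suspected helper, and with a transfer-defective helper. Transfer only with the working helper shows dependence. Products that far outperform the unjoined pair point to a rare rearrangement followed by efficient conjugation, rather than an effect of changing host.

Let the typing decide how you sample. If products track the donor culture, add independent matings. If your recipients agree, conclude only for those strains, since several can agree while another yields a different main product. If products track the recipient, keep several recipients and report each separately, without treating their proportions as natural rates.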